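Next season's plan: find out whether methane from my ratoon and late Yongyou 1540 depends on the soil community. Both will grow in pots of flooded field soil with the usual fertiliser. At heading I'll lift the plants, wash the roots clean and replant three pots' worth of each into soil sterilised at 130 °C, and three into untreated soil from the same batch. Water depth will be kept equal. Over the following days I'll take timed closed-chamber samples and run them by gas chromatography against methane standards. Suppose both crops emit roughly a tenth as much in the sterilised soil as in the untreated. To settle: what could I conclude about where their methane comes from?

Consider what a root goes through here. It is pulled from anoxic mud, loses fine branches, meets air and wash water, and is buried again. Its stored methane escapes and the methanogens on its surface get a dose of oxygen. That could depress emission for days, but plants in both soils go through it, so it affects the absolute flux without explaining a tenfold gap.

After replanting, the experiences diverge. Soil heated to 130 °C can release ammonium, manganese and soluble organic compounds, which may stress the roots. Could that shut down an otherwise unchanged methane flow? Methane moves through rice mainly by diffusion along air channels, with little dependence on active metabolism or stomatal opening. The stress would have to block about nine tenths of that passage, or of some production by the plant itself, within days. That is unlikely in plants that remain green and upright, and known plant methane production is far too small to supply ordinary paddy fluxes.

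The root also meets different pore water. Untreated flooded soil holds methane and active methanogens, whereas heating both kills the organisms and drives off the gas. Some of the early difference could therefore reflect stored methane, but soil microbes made that too, so the source is the same. Meanwhile, organisms carried on the washed roots will begin to recolonise the sterile soil. Over a few days that should be limited, and it would narrow the gap.

You could reasonably conclude that most methane from both crops, roughly 90% under these conditions, depends on the living soil community, with the plants acting mainly as conduits. The remaining tenth isn't evidence that rice makes methane, since root-associated methanogens could supply it. The result also leaves open whether the microbes use root-derived carbon or older soil organic matter, which would take isotope labelling to settle.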